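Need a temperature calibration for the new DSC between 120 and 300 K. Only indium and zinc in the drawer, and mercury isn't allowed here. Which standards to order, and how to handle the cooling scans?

Order cyclopentane, cyclohexane and adamantane, as calibration standards or in the highest purity available. Cyclopentane has solid transitions at 122.4 and 138.1 K and melts at 179.7 K. Cyclohexane transforms at 186.1 K and melts at about 279.8 K, while adamantane transforms near 208.6 K. Add n-decane, melting at 243.5 K, to fill the gap, and use pure water and your indium as checks.

Seal 2 to 5 mg in hermetic aluminum pans, reweighing afterward to catch evaporation. Use your normal purge gas and flow, preferably dry helium at the cold end. Discard the first cycle and take extrapolated onsets on heating. The lowest point requires starting near 100 K, so rely on 138.1 K if your cooler can't manage that.

Don't calibrate cooling against freezing points, because supercooling is large and erratic. Instead, heat at 2, 5 and 10 K/min and fit onset against rate. The zero-rate intercept gives the static correction, and the slope gives the thermal lag, which you apply with the opposite sign on cooling. Check that symmetry with a transition that barely supercools, such as the smectic A to nematic transition of the liquid crystal 8CB, just above your range near 307 K.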